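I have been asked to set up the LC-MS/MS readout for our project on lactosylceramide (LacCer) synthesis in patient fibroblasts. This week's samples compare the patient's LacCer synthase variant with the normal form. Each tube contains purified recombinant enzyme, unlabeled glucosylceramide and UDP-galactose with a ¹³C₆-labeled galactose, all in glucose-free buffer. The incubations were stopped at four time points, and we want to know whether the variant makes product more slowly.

If I were feeding labeled galactose to living fibroblasts, I would keep 25 mM glucose, since restricting it reportedly weakens labeling. I would also expect mostly M+12 LacCer, because cells epimerize UDP-galactose to UDP-glucose and label both hexoses.

These tubes contain purified enzyme, though. There are no cells to fuel, there is no epimerase, and the acceptor's glucose is already in place, unlabeled. Each product gains exactly one labeled hexose. I will keep the buffer, monitor singly charged LacCer at unlabeled m/z + 6.02, and compare initial rates per amount of enzyme.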